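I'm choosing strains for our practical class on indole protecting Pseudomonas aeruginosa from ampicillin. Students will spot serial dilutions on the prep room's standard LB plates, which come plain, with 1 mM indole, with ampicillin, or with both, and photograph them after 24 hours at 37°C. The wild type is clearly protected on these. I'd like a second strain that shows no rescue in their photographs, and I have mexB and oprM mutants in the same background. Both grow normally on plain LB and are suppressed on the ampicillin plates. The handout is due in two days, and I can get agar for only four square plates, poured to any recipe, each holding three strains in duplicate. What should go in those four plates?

What the students need is a strain that looks equally suppressed on ampicillin with and without indole, while the wild type visibly recovers. You already know how both mutants behave on plain LB and on ampicillin. The missing observations are the two conditions containing indole.

MexB and OprM belong to a pump that exports many compounds, including beta-lactams, so the standard ampicillin dose may be far above what either mutant tolerates. Indole could then offer some protection without producing visible growth. That makes it tempting to spend the plates on lower doses.

But would that help you choose? A titration would address whether protection requires the pump. Your students will use the prep room's fixed dose, and rescue at some lower concentration would not change their photographs. The concern limits what the handout can claim, but it does not call for different plates.

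Indole, though, is more than a signal. It enters membranes and can disturb the proton gradient, and a mutant with weakened efflux might tolerate it, or its solvent, poorly. An empty combination plate would then be confusing, because the strain would also be struggling without antibiotic. This is a particular risk for oprM, whose product serves several pumps. The indole-only plate therefore earns its place, and plain LB supplies its comparison from the same dilutions.

Could we skip ampicillin alone, since you have seen it already? Rescue is judged against that plate, and inoculum density affects ampicillin killing, so it should be run alongside. Indole is also somewhat volatile, but handling the plates as the class will makes that part of the rehearsal.

Pour the four standard recipes: plain, 1 mM indole, ampicillin, and both. Spot wild type, mexB and oprM dilutions in duplicate on each, and photograph after 24 hours at 37°C. Choose the mutant that grows well on indole and shows no rescue, taking mexB if they tie. Describe the result as no visible rescue at this dose. I am confident in this layout and reasonably hopeful that one will qualify.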